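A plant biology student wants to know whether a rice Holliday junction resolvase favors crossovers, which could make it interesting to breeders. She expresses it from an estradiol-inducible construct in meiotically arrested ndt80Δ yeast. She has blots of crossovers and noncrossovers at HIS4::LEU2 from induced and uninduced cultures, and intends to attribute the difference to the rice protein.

A quick subtraction could label this enzyme crossover-specific even if it makes both products equally.

**1. Why can the uninduced culture mislead her?**

Double-strand breaks keep forming during arrest, and their repair steadily adds noncrossovers. The resolvase probably cuts some of the intermediates involved, displacing noncrossovers that the control still makes. Subtraction therefore credits it with too few. This mechanism is inferred, but she can test for the distortion by comparing ratios with and without continuing breaks.

**2. How should she repeat the experiment?**

She should use a REC104-FRB anchor-away strain and allow about seven hours for junctions to build up, until 80–85% of cells are fully synapsed. Adding 1 µg/mL rapamycin then stops new breaks. After roughly an hour, she should sample, induce with 4 µM β-estradiol, and continue to hour twelve.

**3. What should she calculate, and when can she trust it?**

She should divide the rise in crossovers since induction by the rise in noncrossovers in that same culture. A ratio well above one supports bias, provided junctions and both products stay flat with rapamycin alone.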